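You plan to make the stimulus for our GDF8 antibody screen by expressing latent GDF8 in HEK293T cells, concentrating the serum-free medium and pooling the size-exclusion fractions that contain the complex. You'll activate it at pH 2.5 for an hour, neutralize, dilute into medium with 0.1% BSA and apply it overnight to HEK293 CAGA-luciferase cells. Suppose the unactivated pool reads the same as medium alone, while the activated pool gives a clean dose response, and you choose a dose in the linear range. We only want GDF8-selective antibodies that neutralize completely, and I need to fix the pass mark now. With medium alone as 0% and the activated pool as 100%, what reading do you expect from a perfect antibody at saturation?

A perfect selective antibody removes all the GDF8 signal and nothing else, so it reaches zero only if GDF8 is the sole agonist in the activated pool. The CAGA reporter also responds to activins and TGF-β, which makes the contents of that pool decisive.

Serum-free production removes serum growth factors as a source, and BSA should contribute little. Leftover acid or salt is unlikely to matter after neutralization and dilution. The silent unactivated pool also argues against any already active contaminant, such as activin.

That control says nothing about other latent ligands, however. HEK293T cells can secrete their own latent TGF-β1, which would be silent before treatment and efficiently released by acid. Its small latent complex is close in size to latent GDF8, so size exclusion cannot be trusted to separate them, although larger forms should be partly removed. You have also concentrated the medium, and the reporter is considerably more sensitive to TGF-β than to GDF8. Even with GDF8 overexpressed, a trace by mass could supply a noticeable share of the signal.

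The clean dose response does not help, because two agonists diluted together can give one smooth curve. Working in the linear range makes inhibition easier to see, but leaves any TGF-β contribution in place. A pass mark near zero could therefore reject the antibodies you want while favoring ones that cross-react.

I expect a perfect antibody to plateau above zero. My rough guess is 20 to 30 percent, but these facts cannot fix the number. Define the pass mark now as within assay error of the GDF8-free floor, and measure that floor on your pool with saturating follistatin, which blocks GDF8 and spares TGF-β. As the one further check, confirm that adding a pan-TGF-β neutralizing antibody brings the remainder down to medium alone. I think a measurable residual is more likely than not, am quite unsure of its size, and am confident that assuming zero is unsafe.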